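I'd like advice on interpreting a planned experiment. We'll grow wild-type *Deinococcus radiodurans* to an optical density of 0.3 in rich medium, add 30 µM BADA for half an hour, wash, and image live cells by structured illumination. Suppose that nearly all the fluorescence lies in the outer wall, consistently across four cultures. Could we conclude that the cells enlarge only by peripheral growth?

The word "only" turns a lack of signal into a lack of activity. That step is safe when you know the probe would have labeled the silent region had it been growing. Otherwise you may be mapping the probe's limitations, which can be just as reproducible as the biology.

Your silent region would be the septum, and BADA fails that requirement there. In live *D. radiodurans*, a pulse like yours leaves septa essentially unlabeled even though they grow. Why is unresolved. You should expect the picture you describe, but your conclusion would be wrong, since both peripheral and septum-derived wall expand.

To show where growth occurs, measure how the labeled and unlabeled stretches lengthen. Add 15 µM Nile Red midway through the pulse so that the septa become visible. Wash, image a sample, and image another after one doubling in the incubator, around 130 minutes. The method requires normal doubling and BADA that remains where it was deposited.

Take 40–50 newly separated, symmetric pairs at each time. Begin with one cell's green wall and red-only septum. After the chase, measure the corresponding stretches around the outside of a daughter pair, ignoring the newly built septum, and compare times with a Mann–Whitney test. If the red-only stretch has lengthened, that wall grew despite being dark.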